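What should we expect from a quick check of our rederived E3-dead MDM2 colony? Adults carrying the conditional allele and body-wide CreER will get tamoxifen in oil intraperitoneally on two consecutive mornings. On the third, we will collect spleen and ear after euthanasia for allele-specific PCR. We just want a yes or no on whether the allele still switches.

You are pairing a stressful injection with a mutation that magnifies stress, which can produce illness that neither causes separately. In this line, abdominal dosing can damage the gut, probably because p53 is accumulating there, and make mice that would tolerate subcutaneous induction look doomed by their genotype.

That misleads when health or survival is the measurement. Yours is a DNA rearrangement, collected at 48 hours. An irritated intestine can neither create the switched allele in ear and spleen nor reverse it, and both routes recombine well.

If the line is intact, expect the recombined band, possibly with some unswitched product after so short a course. Go ahead as planned.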